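Five minutes in detergent strips lamin, the protein lining the nucleus, from a worm's early meiotic cells. It still does so in mutants lacking a couple of lamin phosphorylation sites, although their lamin fails to redistribute normally. Residual phosphorylation may be enough for extraction. An easily satisfied test cannot distinguish partial activity from full.

Exercise.

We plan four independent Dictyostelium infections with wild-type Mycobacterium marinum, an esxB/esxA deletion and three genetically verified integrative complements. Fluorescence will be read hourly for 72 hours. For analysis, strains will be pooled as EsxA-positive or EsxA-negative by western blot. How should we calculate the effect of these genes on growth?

Solution. The pooling treats "too little to see" as "too little to work", although a remnant can sometimes deliver a whole response. Trace EsxA may do for growth what residual phosphorylation seems to do for extraction. Rescued clones would then enter the negative pool, raise its mean, and make the genes look less important.

Limited evidence shows that a complement can indeed reach roughly wild-type growth with no EsxA band, probably because little protein is required. Abandon the pools and retain every verified clone. Normalize each curve to its starting value, and at a preselected time calculate (complement − mutant)/(wild type − mutant) for each clone. Zero means no rescue and one means full rescue. Estimate uncertainty across the four experiments, and list blot results separately.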